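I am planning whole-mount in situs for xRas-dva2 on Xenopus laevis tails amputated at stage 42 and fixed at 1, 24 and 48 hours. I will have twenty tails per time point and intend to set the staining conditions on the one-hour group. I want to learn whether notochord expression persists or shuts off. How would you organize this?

Set your conditions on healed tails, because those that stain a fresh cut can miss this scarce transcript a day later. Fix the 24-hour tails, then snip the healed tip off half. Run both groups with antisense and sense probes, using one-hour tails to confirm the run. Treat staining shared with sense as background. If both groups stain specifically, keep your protocol. If both are faint, try longer development before considering a real decline. If only recut tails stain, access is limiting, so open your samples after fixation or permeabilize them more.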